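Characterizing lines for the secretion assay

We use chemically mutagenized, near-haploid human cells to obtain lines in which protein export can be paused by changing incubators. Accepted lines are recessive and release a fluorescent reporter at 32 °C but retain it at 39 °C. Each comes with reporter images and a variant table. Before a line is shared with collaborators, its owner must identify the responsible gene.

1. Locate the block using organelle markers at both temperatures. Where cargo stalls is your best guide to shortening the table.
2. Keep all nonparental protein-altering variants with no normal allele remaining, especially remembering stops, frameshifts and canonical splice changes. A missense-only filter assumes that heat damages a protein, but heat may instead expose a protein's total absence.
3. Rank by relevance to the blocked or adjacent transport steps. Do not subtract points for nonessentiality, because screens at 37 °C can miss requirements at 39 °C.
4. Choose cDNAs covering both conserved substitutions in essential genes and likely inactivating changes in any gene, taking the best functional fits first. Either mechanism could be responsible.
5. Compare normal and mutant cDNAs, and blot cells grown at 32 °C. This ties export to the variant and shows whether protein is present.
6. Make a parental knockout at 32 °C and measure export at 32, 37 and 39 °C, with and without add-back. Evidence for heat-sensitive mammalian nulls is limited and concerns cell division, so secretion needs its own test.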